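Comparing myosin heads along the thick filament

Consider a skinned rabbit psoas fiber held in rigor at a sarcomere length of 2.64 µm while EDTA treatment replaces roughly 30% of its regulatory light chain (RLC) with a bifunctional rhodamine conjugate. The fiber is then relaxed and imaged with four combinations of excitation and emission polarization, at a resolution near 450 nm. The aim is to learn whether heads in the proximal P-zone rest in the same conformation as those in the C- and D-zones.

Begin by working out which heads lay outside overlap during exchange, because these are likely to carry the most label. Subtract the thin-filament length from half the sarcomere length: 1.32 − 1.10 = 0.22 µm. Heads closer than this to the M-line, which include much of the P-zone, were exposed.

One might expect strained, actin-bound heads to give up their RLC fastest. Ease of access appears to matter more, although that mechanism is inferred. Anticipate a bright center that fades outward, with the two P-zones possibly merged by blur.

Fit total intensity with a separate density ρ for each zone, convolved (⊗) with the measured point spread function (PSF). Start nonspecific binding at 10%. Not every laboratory finds this enrichment, and blur alone dims the tips, so compare the fit with an evenly labeled model.

Next, calculate the orientation order parameter P2 from the four polarized images and fit zonal values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Repeat with uniform ρ, which should change little. Base conclusions about conformation on these P2 values.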